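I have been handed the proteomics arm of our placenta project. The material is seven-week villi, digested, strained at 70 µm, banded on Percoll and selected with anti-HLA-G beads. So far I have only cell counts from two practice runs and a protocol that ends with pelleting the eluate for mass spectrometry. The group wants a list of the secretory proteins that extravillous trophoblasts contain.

What else will be in that pellet? Villi are covered in syncytiotrophoblast, which digestion breaks into multinucleated pieces. These are weakly HLA-G-positive and can survive all three purification steps. They are also large and full of hormones, and after lysis I cannot tell which object supplied a peptide.

I will therefore look first, using bright field and Hoechst on an aliquot while the rest stays on ice. I will score several hundred objects and measure both the single cells and the fragments. If fragments are few, I can spread the suspension in a dish and pipette them out, keeping them as a reference. If they are numerous, I will try a mesh between the two sizes, around 20 µm, since 40 µm would pass the smaller pieces. Filtering is unvalidated and may cost me large trophoblasts, so I must examine both sides of the mesh.

Only after recounting will I wash and lyse. I want hCGβ far below the fragment reference. Placental lactogen cannot settle purity, because extravillous cells make it too.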